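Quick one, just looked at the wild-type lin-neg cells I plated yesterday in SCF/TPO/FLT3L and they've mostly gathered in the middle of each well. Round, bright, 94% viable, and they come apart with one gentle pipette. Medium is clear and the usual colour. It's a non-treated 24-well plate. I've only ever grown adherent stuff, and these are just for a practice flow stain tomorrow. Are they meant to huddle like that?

Yes, that's normal, and they sound healthy. Lineage-negative cells grow in suspension, so they settle without attaching, and small currents from handling the plate sweep them into the middle. Bright, round cells that separate with one gentle pipette are just what you want.

Leave them until tomorrow. They shouldn't need feeding unless they're above roughly a million per mL, in which case add some warm medium with the same cytokines.

To harvest, skip the trypsin, pipette gently a few times and rinse the well once with buffer. Spin at 300 to 400 g for five minutes, and remove the supernatant carefully, as the pellet may be barely visible. About 100,000 cells in 50 to 100 µL of PBS with 2% serum is plenty for a practice stain. Give them 20 to 30 minutes on ice in the dark, include a viability dye, and keep some cells unstained. They're smaller than most adherent lines, so you may need to raise the forward scatter gain to see them properly.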